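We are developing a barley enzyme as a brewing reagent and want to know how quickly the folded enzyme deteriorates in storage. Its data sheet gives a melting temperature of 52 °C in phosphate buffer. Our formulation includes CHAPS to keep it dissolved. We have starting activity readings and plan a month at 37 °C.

Activity loss reflects both ageing and unfolding. For two states, ΔG = ΔH(1 − T/Tm), so the unfolded fraction is 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]), using kelvin. At Tm, half is unfolded.

Detergent that preferentially binds unfolded protein lowers Tm, eroding your margin. Apparently, 0.75% CHAPS takes scaffolded SARS-CoV-2 receptor-binding domain from about 49 to 37 °C, requiring holds near 25 °C.

Shifts vary in size and direction, so measure your enzyme's fluorescence melting curve in its final formulation. Incubate 10–12 °C below that midpoint, and below where unfolding begins.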